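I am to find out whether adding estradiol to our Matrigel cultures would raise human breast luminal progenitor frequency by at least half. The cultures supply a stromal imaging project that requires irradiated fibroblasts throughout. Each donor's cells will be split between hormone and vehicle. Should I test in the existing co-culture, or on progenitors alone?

Donor variation is the obvious worry, but splitting each sample covers it. More interesting is the living support in my baseline, since an active background can leave a treatment little to add. Fibroblasts can raise progenitor frequency themselves, probably explaining estradiol gains of about 13% with them versus twofold in dense cultures without.

That misleads only if I want the hormone's effect in isolation. These cultures must contain fibroblasts, so whatever estradiol adds on top is exactly my answer. A feeder-free doubling couldn't change the decision.

I'll use the existing co-culture, comparing 10 nM estradiol with ethanol for seven days before identical colony assays. Labs get mixed results, so the gain needs measuring here. My routine signaling check stays PGR, GREB1, H19 and ESR1 at 24 hours, perhaps also day seven. PGR usually responds, but flat PGR and TFF1 alone won't disqualify a culture.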